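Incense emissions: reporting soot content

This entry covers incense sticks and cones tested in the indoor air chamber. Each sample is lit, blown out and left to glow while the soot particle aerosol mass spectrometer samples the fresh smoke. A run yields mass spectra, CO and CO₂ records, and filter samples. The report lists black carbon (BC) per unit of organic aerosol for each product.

Most people would first total every carbon cluster, but smoldering smoke can then read roughly ten times too sooty.

1. Exclude C₅⁺ and everything heavier, because laser charring of organics probably generates them, especially C₅⁺.
2. Sum nitrate-equivalent C₁⁺–C₄⁺, constraining C₁⁺ with the calibrant's C₁⁺/C₃⁺ ratio to avoid organic interference.
3. Divide by collection efficiency and by a matching four-ion relative ionization efficiency to obtain BC.
4. Normalize to simultaneous laser-on organic aerosol, since laser-off values run lower.
5. Verify the ratio against thermal-optical filter measurements, because this cutoff is unproven for incense.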